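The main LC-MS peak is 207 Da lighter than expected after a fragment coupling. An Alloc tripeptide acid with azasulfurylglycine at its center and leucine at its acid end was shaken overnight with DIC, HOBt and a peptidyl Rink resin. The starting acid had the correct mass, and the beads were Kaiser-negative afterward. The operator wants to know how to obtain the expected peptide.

Only the N-terminal residue attached. The missing mass is azasulfurylglycine (94) plus leucine (113). Activation can split fragments whose sulfonyl-bound hydrazide nitrogen bears hydrogen, and recoupling cannot repair those chains.

Return to the Alloc tert-butyl ester and protect that nitrogen with Fmoc-OSu/sodium carbonate (1.2/1.4 equivalents) in aqueous dioxane, allowing 1 hour at 0 °C and 18 at room temperature. Purify, then apply 1:1 TFA/dichloromethane for 1.5 hours. Couple to fresh peptidyl resin (acid, DIC and HOBt, 1.25 equivalents each, DMF, 18 hours). Cap before removing Fmoc with piperidine. Experience across sequences is limited, so recheck the mass.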